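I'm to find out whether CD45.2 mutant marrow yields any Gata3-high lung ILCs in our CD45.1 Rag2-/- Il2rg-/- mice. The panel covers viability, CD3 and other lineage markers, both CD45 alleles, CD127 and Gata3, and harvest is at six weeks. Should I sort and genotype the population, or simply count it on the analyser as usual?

Th2 cells also express Gata3, but CD3 staining will exclude them. More to the point, I'll be crediting a possibly tiny population to a graft, and anything native to the recipient can inflate such a count. These hosts can retain Gata3-high lung cells without ST2 or CD25. Reports are mixed, so with a shared allele I'd require both markers and check our untransplanted animals.

That confusion needs donor and host to look alike, though, and mine carry different alleles. Any residual cells will be CD45.1+ and fall outside the donor gate. Genotyping would only repeat what the antibodies tell me. I'll use the analyser and count live CD45.2+ CD45.1- Lineage- CD127+ Gata3-high cells.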